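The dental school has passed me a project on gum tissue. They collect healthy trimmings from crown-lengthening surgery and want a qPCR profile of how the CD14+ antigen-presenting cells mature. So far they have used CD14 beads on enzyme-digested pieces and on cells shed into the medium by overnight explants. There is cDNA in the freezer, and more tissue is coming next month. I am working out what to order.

A CD1c antibody and sorter time come first. In healthy dermis, non-autofluorescent CD14+ cells comprise CD1c+ dendritic cells that emigrate and CD1c− macrophages that do not. If gum is similar, the beads captured both kinds from the digest and mostly one from the medium. With macrophages providing half the starting RNA, a steady dendritic-specific transcript would look doubled, which is about one qPCR cycle. The frozen cDNA cannot tell me whether such a shift is real.

For new tissue, I will gate live, single CD45+HLA-DR+ cells, exclude CD3+, CD19+, XCR1+ and autofluorescent events, and take CD14+CD1c+ cells from digest and medium alike. Separate fluorescence-minus-one controls will help me keep the CD1c-dim cells.

The skin findings are not consistent across labs, and gum may differ, especially if inflamed. Before trusting this gate, I will look for CD1c− cells in both the leftover explants and the medium. I will also culture some for a day to make sure they stay negative. Primers can wait until that is settled.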